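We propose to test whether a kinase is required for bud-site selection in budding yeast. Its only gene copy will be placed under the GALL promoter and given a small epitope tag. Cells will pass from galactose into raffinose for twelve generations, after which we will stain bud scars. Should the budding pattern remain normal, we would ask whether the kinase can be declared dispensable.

The inference depends on equating "turned down" with "gone". Suppression commonly leaves a remainder, and where a little is enough, the process carries on as though the suppressed component were irrelevant. In cultured cells, an inhibitor dose that abolishes SMAD1/5 signalling from one growth factor only partly blocks it from another, possibly because a second receptor contributes. The surviving signal invites people to dismiss the drug's target.

Here twelve generations would dilute the old kinase, but would not stop fresh synthesis. A trickle of enzyme might preserve normal budding, and a real requirement would be missed.

GALL's low induced output, about a fiftieth of GAL1's, is no assurance of tightness. In raffinose it has clear basal activity, exceeding that of the full-length promoter, probably because truncation disrupts the paired Gal4 sites on which Gal80 repression relies. I recommend GAL1, with shutoff in glucose, which adds Mig1 repression. Compare the promoters in the exact shutoff medium using stable, single-copy reporters, corrected for autofluorescence. Even undetectable fluorescence would not prove absence, so require a complete deletion, if viable, to bud normally before calling the kinase dispensable.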